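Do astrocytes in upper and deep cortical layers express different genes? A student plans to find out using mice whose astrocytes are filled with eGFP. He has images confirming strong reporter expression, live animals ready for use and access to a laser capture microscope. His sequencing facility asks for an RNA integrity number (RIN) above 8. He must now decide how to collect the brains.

**Should he freeze them immediately or fix them first?**

Neither is the best starting point. Immediate freezing protects RNA but tends to leave little fluorescence to aim at. Even moderate aldehyde fixation lowers RNA quality and recovery, and bright eGFP can be kept visible without it.

**Which preparation could satisfy both needs?**

He should preserve the brains with sucrose alone. That means perfusing 20 ml of phosphate-buffered saline, then 20 ml of 20% sucrose in that buffer, and immersing overnight in cold, buffered 30% sucrose. Only then does he freeze them in isopentane at −40 °C. Bright cells can then be picked after ethanol and xylene dehydration, and the soak need not push RIN below the facility's threshold.

**What must he establish before committing all his animals?**

He must show that it works for his reporter, since experience comes from a microglial line in one laboratory. He should dehydrate a slide, vacuum-dry it for at least an hour, look for astrocytes at 20× and measure RIN from the uncaptured tissue. Fixation and rapid immunolabelling are fallbacks if this fails.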